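Checking chromosome numbers is a handy second use for Hi-C, a method that sequences contacts between pieces of DNA. But the inactive X chromosome yields too many reads, possibly because of how it folds, and ordinary cells can appear to carry spare copies.

Measuring stunting is meant to reveal which plants resist infection. In Arabidopsis with Verticillium fungus, however, the least stunted families can be the most colonised, probably because both traits follow development speed. The mechanisms differ, but each yardstick appears to reward an irrelevant characteristic.

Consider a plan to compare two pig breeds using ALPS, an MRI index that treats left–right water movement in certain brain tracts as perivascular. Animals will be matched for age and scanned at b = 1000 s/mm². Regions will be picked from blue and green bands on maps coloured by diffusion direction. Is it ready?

This yardstick also admits a structural influence, so the group with more of that structure can win unfairly. Nerve fibres running left–right stand where folding and development speed stood. The breed with more would seem to clear fluid better.

In people, such crossings inflate ALPS even where colour is pure and anisotropy normal. In pigs this is a suspicion worth a pilot. Black out voxels where the diffusion tensor's middle eigenvalue exceeds about 1.8 times its smallest, and check that known pig crossings darken while coherent tracts survive. Then fix the cutoff, place regions outside the dark areas, blind to breed, and report these results beside the conventional ones.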